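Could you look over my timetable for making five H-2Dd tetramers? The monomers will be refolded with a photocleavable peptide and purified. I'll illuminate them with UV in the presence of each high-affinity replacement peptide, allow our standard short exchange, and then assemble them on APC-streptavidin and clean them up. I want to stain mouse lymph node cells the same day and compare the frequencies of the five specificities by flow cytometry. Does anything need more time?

Your timetable is fine. H-2Dd tetramers need overnight loading when they start out empty and held by TAPBPR, because after an hour that chaperone survives washing and the reagent stains more weakly. Your grooves are vacated by UV cleavage, and the preparation contains no TAPBPR to be retained. You therefore have no reason to add an overnight step or look for a chaperone band on a gel. Carry out your standard exchange and clean-up, include your normal staining controls, and stain the lymph node cells the same day.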